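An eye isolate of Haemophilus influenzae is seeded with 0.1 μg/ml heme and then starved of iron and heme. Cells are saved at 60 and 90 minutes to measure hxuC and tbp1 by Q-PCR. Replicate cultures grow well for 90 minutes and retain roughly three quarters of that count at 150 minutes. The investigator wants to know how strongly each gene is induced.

**1. Does good growth validate these samples?**

No. Even a modest subsequent decline makes both suspect. RNA can already be too erratic at peak counts, probably because heme reserves are failing.

**2. What should change first?**

Retest the seed at several heme concentrations, including 2 μg/ml. Choose the lowest that sustains viability through 150 minutes with reproducible RNA and clear regulation.

**3. Would using only the 60-minute sample suffice?**

That cannot be assumed, because the onset is unknown. Compare total RNA and transcript yields across independent cultures at both times.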